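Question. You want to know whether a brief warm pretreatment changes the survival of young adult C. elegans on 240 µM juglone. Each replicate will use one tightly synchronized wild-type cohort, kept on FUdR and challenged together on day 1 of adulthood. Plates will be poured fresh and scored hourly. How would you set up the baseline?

Model answer. The baseline will come from the very start of adulthood. An early reference can mislead when it is compared with later ages across a hidden peak. Juglone resistance, for instance, can crest near day 3 and leave day 12 worms outlasting day 1 worms, concealing a decline. Evidence across laboratories is mixed, so anyone comparing ages should check their own curve.

That error requires groups of different ages, and these worms are all the same age. An ordinary untreated control is therefore right. Split each cohort at random, warm one half, and handle the other identically without warming. Run at least three biological replicates of twenty worms per group, with untreated day 1 siblings as the baseline.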